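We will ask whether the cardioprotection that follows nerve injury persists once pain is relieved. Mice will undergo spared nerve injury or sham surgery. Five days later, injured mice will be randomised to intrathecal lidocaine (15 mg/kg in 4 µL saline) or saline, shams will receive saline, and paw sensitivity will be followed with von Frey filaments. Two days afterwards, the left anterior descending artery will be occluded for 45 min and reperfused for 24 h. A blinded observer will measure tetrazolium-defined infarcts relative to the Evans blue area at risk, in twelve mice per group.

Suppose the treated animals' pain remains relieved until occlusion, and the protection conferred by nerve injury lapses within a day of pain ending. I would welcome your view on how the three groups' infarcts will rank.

Let's follow a treated mouse. For five days its injured nerve drives pain, and its heart acquires protection. Then we inject lidocaine, roughly 0.4 mg for a 25 g animal. Within minutes its hindlimbs go numb and weak, and its blood pressure may dip. The drug drains into the circulation, the acute block fades, and the liver clears it over the following hours. By our assumption, pain stays relieved, so protection has lapsed by the next day. The mouse then spends about another day unprotected before we occlude the artery.

Could lidocaine itself protect that heart and conceal the loss? It can reduce ischaemic injury when present around the time of ischaemia, and our dose is systemically meaningful. But its half-life in mice is roughly an hour or less, so 48 hours leaves essentially none. We would need a lasting preconditioning effect, from the drug or the brief hypotension, nearly as strong as that of nerve injury. That is conceivable, but unlikely from one transient exposure.

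We should also ask what the cord experiences, since this dose in 4 µL is roughly a 9% solution, concentrated enough to injure nerve roots. Lasting weakness could mimic relief on von Frey testing, so we should check gait. That bears on how we confirm analgesia, but here we are taking relief as real. Finally, the mouse undergoes anaesthesia and thoracotomy, which can influence infarct size, but all groups share these, and nothing suggests they would swamp the protection.

So we expect the smallest infarcts, relative to area at risk, in injured mice given saline, whose pain and protection both continue. Injured mice given lidocaine should have larger infarcts, about the same as those of the saline-treated shams.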